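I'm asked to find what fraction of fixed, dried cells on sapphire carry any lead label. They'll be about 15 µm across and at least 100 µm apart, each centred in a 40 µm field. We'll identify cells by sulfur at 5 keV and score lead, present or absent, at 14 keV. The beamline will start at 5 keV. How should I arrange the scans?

These are successive exposures of one specimen, so the first could change what the second sees. Dried cells can shrink at 5 keV, probably from dose, making surface label look internal against an earlier outline. Findings differ between labs, so anyone locating label should check with a twice-mapped spare.

That error, however, needs an answer that depends on position within the cell, and mine is just yes or no. A contracted cell keeps its lead, stays in its field and can't be confused with a neighbour 100 µm away.

I'll take the convenient order: map sulfur in every field, change once to 14 keV, and count the cells with a lead Lα peak above background.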